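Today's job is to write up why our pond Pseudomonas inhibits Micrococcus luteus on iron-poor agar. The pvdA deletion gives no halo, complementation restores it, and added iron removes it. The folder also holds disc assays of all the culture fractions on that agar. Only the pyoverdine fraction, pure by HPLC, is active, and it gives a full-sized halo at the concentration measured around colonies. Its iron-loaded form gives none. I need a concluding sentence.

Can I name the compound? I would hesitate if I had only the mutant and the iron plates, because shutting down pyoverdine synthesis can also remove a separate antimicrobial. Here, though, the pure compound reproduces the whole halo at the level the colonies make, and no other fraction is active. There is no unexplained inhibition to chase, so the ordinary reading stands. I will write, "Pyoverdine inhibits M. luteus under these conditions, and its loss of activity on iron loading supports iron sequestration as the mechanism."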